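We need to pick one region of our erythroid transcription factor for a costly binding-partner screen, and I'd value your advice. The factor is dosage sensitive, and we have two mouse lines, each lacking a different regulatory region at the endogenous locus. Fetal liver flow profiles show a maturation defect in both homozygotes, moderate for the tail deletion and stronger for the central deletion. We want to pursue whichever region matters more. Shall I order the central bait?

Hold the order, because your ranking could reverse. Removing a regulatory region can raise protein two- to threefold, so the tail mutant might be partly rescuing itself.

Cross both lines to a null now. Measure the factor in stage-matched erythroblasts with an antibody that recognizes both mutant proteins, subtracting null background. For each line, take the genotype closest to wild-type abundance, whether homozygous or deletion-over-null, and rank those defects. Any remaining excess may still hide damage. Such compensation is not established across factors, so let these measurements settle your bait.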